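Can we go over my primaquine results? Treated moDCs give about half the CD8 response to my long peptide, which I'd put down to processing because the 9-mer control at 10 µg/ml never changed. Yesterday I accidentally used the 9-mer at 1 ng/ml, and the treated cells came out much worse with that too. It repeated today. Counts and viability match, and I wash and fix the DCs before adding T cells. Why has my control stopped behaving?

Your control has probably been saturated all along. At 10 µg/ml (roughly 10 µM), even impaired DCs can display enough 9-mer to drive a maximal response. The 1 ng/ml result reveals a defect that doesn't require processing, and it could explain some or all of your long peptide result.

There are three causes to consider, likeliest first.

1. There is less class I available to load. Primaquine slows endosomal recycling, which can reduce surface HLA. Stain unfixed cells with W6/32 and an allele-specific antibody (BB7.2 for A2), then look for a lower dose or shorter exposure that spares them. Normal staining doesn't exclude loss of the small peptide-receptive pool.
2. The DCs are poorer stimulators generally, which matters most when peptide is scarce. Add ICAM-1, CD80 and CD86 to the stain. If they fall, shorten the treatment and see whether anti-CD28 narrows the gap.
3. The drug is interfering during the peptide pulse. Compare pulsing live cells with pulsing after washing and fixation. If the gap disappears, suspect loading or turnover of complexes in live cells, and keep the live pulse as your matched control.

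I'd run the staining alongside a 9-mer titration, in tenfold steps from 10 µg/ml to 1 pg/ml, on treated and untreated DCs. Pulse for an hour, wash well, and include no-peptide wells and three or four long peptide doses. Make the dilutions fresh in low-binding tubes with carrier protein, since dilute peptide sticks to plastic.

Then convert each long peptide response into a 9-mer equivalent, using the curve from identically treated DCs. If the difference disappears, you have no evidence for a processing effect. If some remains, an upstream effect is still plausible. Should the two prove inseparable, test processing with a short epoxomicin pulse or a cathepsin inhibitor, controlled the same way.

From now on, run the control near its half-maximal dose, and recheck any other inhibitors you cleared using 10 µg/ml.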